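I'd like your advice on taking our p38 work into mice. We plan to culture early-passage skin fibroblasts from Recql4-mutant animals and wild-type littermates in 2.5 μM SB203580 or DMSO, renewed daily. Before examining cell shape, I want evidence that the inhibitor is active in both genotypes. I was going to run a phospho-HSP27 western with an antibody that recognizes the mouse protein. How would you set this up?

Add total MK2 to your first experiment. In young, cycling human Rothmund–Thomson fibroblasts, your dose abolishes the activated MK2 band yet fails to lower phospho-HSP27, so an effective treatment can appear useless. That behavior isn't established in mouse cells, but you should check for it before trusting HSP27 alone.

Harvest both genotypes during active growth and probe each lysate for MK2, phospho-HSP27 and total HSP27. Find the MK2 doublet in the vehicle lanes first, since without it the shift cannot be interpreted. To distinguish activation from an isoform, confirm that the slower band gains intensity with 30 μM anisomycin for 45 minutes and is erased by phosphatase treatment of the lysate.

If SB203580 removes that band and leaves the faster one, the drug is acting, though not necessarily blocking p38 fully. If the band survives, examine your stock and dosing. Avoid increasing the concentration just to suppress HSP27 phosphorylation, because you risk losing selectivity.

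Decide separately for each genotype. Keep phospho-HSP27 where it clearly drops along with activated MK2, and otherwise use the MK2 shift.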